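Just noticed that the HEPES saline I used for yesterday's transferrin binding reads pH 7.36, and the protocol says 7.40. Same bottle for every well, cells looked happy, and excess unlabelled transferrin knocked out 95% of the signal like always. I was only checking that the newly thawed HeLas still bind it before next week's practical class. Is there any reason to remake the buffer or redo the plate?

No, keep the buffer and the result. A difference of 0.04 pH units is within ordinary meter and calibration variation, and HEPES shifts that much with a temperature change of about 3 °C. Transferrin binding is essentially the same at pH 7.36 and 7.40.

Your 95% competition shows that the thawed HeLas bind transferrin specifically, which is all you needed to know. Just keep them subconfluent and go ahead with the class.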